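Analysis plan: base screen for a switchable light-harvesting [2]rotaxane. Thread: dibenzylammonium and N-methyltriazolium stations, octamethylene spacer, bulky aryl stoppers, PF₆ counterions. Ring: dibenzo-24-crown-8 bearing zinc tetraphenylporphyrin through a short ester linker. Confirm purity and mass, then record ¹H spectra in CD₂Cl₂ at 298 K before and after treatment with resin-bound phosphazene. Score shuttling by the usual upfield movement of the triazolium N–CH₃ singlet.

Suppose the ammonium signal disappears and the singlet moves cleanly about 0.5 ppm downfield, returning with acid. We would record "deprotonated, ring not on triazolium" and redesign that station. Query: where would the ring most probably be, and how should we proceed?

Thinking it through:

Loss of the ammonium signal and a clean return with acid suggest reversible deprotonation, making decomposition unlikely. The resin keeps most of the base and its conjugate acid out of solution. Once the ammonium becomes a neutral amine, the crown has little reason to stay there, and in dichloromethane with a weakly coordinating anion, triazolium is clearly the best remaining station. An octamethylene spacer should present no serious barrier. So the energetics favor shuttling, and I need to ask whether the methyl shift can overrule them.

The usual upfield movement reflects shielding by the crown's benzene rings. Your crown also carries a porphyrin, whose much stronger ring current shields protons above its face and deshields those near its edge. On a short linker, it could easily outweigh the usual effect. The starting state matters too, since the flexible thread could fold the exposed triazolium against the porphyrin face. Encircling that station would then pull the methyl out of a strongly shielded position, moving it downfield.

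There is also the zinc, which could coordinate the newly freed amine. That might bias the ring's position, but the thread seems long enough to loop back while the crown sits on triazolium, and this would again reorient the porphyrin. I cannot choose among these geometries from one singlet. Still, a change of 0.5 ppm fits poorly with a remote station to which nothing has happened.

The ring is most probably on the triazolium, with the porphyrin reversing the expected sign of the shift. I am more confident of that location than of the particular fold responsible. Keep the station, and score position by ROESY before and after base, looking for crown methylene contacts to transfer from the benzylammonium region to the triazolium proton and its neighboring methylenes. Redesign only if those contacts place the ring elsewhere.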